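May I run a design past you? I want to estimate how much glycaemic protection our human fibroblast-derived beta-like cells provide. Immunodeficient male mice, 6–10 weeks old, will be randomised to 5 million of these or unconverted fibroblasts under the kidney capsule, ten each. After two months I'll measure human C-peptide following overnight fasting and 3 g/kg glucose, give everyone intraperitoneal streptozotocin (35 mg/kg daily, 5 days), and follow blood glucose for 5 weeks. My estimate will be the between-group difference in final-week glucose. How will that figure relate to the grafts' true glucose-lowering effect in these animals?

The first thing I notice is the low-dose streptozotocin, which will leave some mouse beta cells working, particularly in immunodeficient animals that lack the T-cell contribution to the damage. Could those survivors provide protection that you then credit to the graft? They would have to be more plentiful in the beta-like group for some reason unrelated to the graft. But you're randomising, and both groups get the same surgery and dosing, so residual mouse insulin is already represented in the fibroblast controls. If it were enough to keep glucose normal, the controls would stay normal too, and you would see little difference. Variation in damage between mice adds scatter without favouring either arm.

A working graft might also spare some host cells by easing hyperglycaemia, but that would be part of its real benefit in these animals. And giving the drug after transplantation is reasonable, because human beta cells are much less sensitive to it than mouse cells, and this is a modest dose. Your human C-peptide measurement will independently show whether the grafts were secreting beforehand.

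So I'd expect the final-week difference to be a fair estimate of the grafts' true glucose-lowering effect in this model, relative to unconverted fibroblasts. With ten mice each, it could land somewhat above or below the truth by chance. Average each mouse's final-week readings, report the group difference with its confidence interval, and run it as designed.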